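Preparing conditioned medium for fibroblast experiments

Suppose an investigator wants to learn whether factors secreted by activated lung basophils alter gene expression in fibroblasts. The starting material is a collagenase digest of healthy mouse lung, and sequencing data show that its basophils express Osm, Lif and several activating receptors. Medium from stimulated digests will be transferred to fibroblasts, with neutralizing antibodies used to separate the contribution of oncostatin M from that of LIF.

Neutralization is informative only if the cytokine is present, and that depends chiefly on the stimulus. Receptor transcripts are an unreliable guide. Lung basophils express Cd200r3, yet the anti-CD200R3 antibody Ba13 at 1 µg/mL may induce no detectable IL-4, oncostatin M or LIF in a digest. Unchanged fibroblasts would then say nothing about basophil function.

Instead, culture one million cells per well in 200 µL of serum-containing DMEM with 1 µg/mL of the anti-FcεRIα antibody MAR-1. Neither IL-3 priming nor IgE loading is needed. Prepare isotype and unstimulated media in parallel. Harvest after 3 hours, since by 24 hours spontaneous release has risen and the LIF increase has disappeared.

The evidence for these conditions is limited, and laboratories disagree. Before any transfer, therefore, confirm by ELISA that all three cytokines exceed isotype levels. Give some fibroblasts cell-free medium containing MAR-1 to control for carryover. Finally, repeat with basophil-depleted digests, because neutrophils also transcribe Osm and MAR-1 can engage some Fcγ receptors.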